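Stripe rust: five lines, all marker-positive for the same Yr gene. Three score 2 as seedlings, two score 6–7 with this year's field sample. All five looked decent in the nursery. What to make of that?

My best bet is that this year's sample is virulent on your Yr gene, and the three lines scoring 2 carry an additional seedling gene. The other two could look decent in the nursery because they have adult plant resistance, or because the nursery saw a different race or light disease pressure. If the gene is itself an adult plant gene, such as Yr18 or Yr36, nothing is wrong: seedling scores of 6–7 are expected, and the three low lines have something extra.

The next possibility is that the gene still works but those two lines lack it. Linked markers can give false positives in unrelated backgrounds, so check the pedigrees and try a gene-specific marker if there is one. Genotype the actual seedlings you scored, which also catches seed mix-ups. Less likely, the gene is present but weakly expressed in those backgrounds or at your test temperature.

One more seedling test should separate these. Sow about ten plants each of the five lines, the gene's Avocet near-isogenic line or another single-gene stock, and Avocet S. Inoculate one set with the field sample and another with a known avirulent isolate. Give them 24 hours of dark dew at 10°C, grow at 15–18°C, and score at 14–18 days, once Avocet S reaches 8–9.

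If the single-gene stock fails only against the field sample, you have virulence, and it's worth sending spores to your national rust survey. If it holds against both while your two lines fail against both, they lack the gene or don't express it. Mixed infection types on one leaf suggest mixed races, so purify a few isolates and retest. Without an avirulent isolate, the field sample on the single-gene stock still answers the main question.

Keep all five meanwhile, and compare their nursery scores with the susceptible check. If the two also hold up as adults against this same sample, they may carry the more durable resistance.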